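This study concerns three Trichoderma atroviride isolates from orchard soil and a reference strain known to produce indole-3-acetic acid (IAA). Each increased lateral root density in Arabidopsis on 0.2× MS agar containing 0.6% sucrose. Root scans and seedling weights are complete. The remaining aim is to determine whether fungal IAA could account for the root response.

The primary outcome will be evidence of IAA in the co-culture medium. Reputation and rich-broth results are insufficient, since a producer that stimulates roots on dilute MS may release no detectable auxin into it, even with excess precursor.

Each strain will grow for 48 hours in liquid co-culture medium and, in parallel, potato dextrose broth, followed by 48 hours in fresh medium with or without 10 mM tryptophan. Uninoculated and IAA-spiked media will establish background and recovery. Filtrates will be adjusted to pH 3, extracted with ethyl acetate, separated by thin-layer chromatography and stained with van Urk-Salkowski reagent.

Because migration alone confuses IAA with other metabolites, a positive call will require all three criteria:

1. The spot matches authentic IAA in position and colour.
2. Tryptophan increases its intensity.
3. A 24-hour extract treatment raises DR5::GUS staining above the solvent control, with IAA as the positive control.

Strains positive solely in rich broth will be reported as capable producers whose production on the plates is unsupported. This design cannot exclude trace or root-induced IAA.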